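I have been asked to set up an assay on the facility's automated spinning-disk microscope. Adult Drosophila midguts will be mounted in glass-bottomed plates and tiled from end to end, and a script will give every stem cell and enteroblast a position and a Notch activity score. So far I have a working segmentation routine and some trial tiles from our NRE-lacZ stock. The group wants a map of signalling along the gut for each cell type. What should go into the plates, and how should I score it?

I should build the assay on E(spl)mβ-lacZ and verify its stem cell signal with Notch RNAi. NRE-lacZ, also called Su(H)GBE-lacZ, marks enteroblasts but misses the low baseline activity of stem cells, so their map would chart background however many tiles I collected. The mβ reporter generally shows them dimly beside much brighter enteroblasts. If we lack the line, I will request it. I cannot substitute m8, which also oscillates independently of Notch.

1. I will raise reporter flies, flies without lacZ, and reporter flies carrying esg-Gal4, temperature-sensitive Gal80 and Notch RNAi. All will develop at 18°C and spend the same period, up to a week, at 29°C as adults. Both reporter groups need equal copy numbers.

2. I will stain them together for Delta, β-galactosidase and DNA, with esg-driven GFP marking progenitors. The script will call small Delta-positive cells stem cells and their Delta-negative, GFP-positive neighbours enteroblasts. It must ignore lacZ when assigning identity, because both express it.

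3. On a pilot plate, I will find an exposure that separates stem cells from their reporter-free counterparts. If enteroblasts saturate, I will add a shorter exposure and cross-calibrate using cells measurable in both.

4. I will erode each three-dimensional mask to limit light from bright neighbours. The score is the mask's mean minus the median of reporter-free cells of that type and region.

5. I will map continuous scores alongside the controls, since an enteroblast cutoff would erase the stem cells.

6. I will accept the assay if enteroblasts are much brighter and knockdown brings stem cells close to background. Knockdown also creates stem-like clusters and removes enteroblasts, so I must find signal in normal stem cells lacking a bright neighbour.

The evidence for this reporter is qualitative, and my scoring needs validation on our images. Because β-galactosidase persists, the maps will show accumulated transcription, with no guarantee of linearity.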